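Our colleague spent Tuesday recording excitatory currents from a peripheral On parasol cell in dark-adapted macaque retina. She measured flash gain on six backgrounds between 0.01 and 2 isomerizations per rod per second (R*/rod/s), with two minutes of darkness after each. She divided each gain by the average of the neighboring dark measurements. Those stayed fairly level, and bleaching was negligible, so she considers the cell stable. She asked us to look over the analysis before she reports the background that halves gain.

Dark gain in these cells depends strongly on the light they have already seen. A circuit nonlinearity suppresses weak responses in darkness and appears to weaken after exposure, even without appreciable bleaching. Her later dark values may therefore be inflated, which would lower the normalized gains and could conceal rundown. Two minutes cannot be assumed to undo this, since the recovery time is poorly known.

For this cell, she should normalize only to dark responses collected before the first background, state their flash strength, and describe stability as unverified. She should fit G = Gmax/(1 + I/I0), where I is the background and I0 halves gain. Gmax must be free, because dark gain sits slightly below the peak.

Next time, she should finish all dark measurements first, using several flash strengths. She should then immediately measure gain near 0.05 R*/rod/s, where weak responses are linear, and repeat that block with identical flashes after each test background. Stretches where it shifts persistently beyond trial-to-trial uncertainty should be excluded.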